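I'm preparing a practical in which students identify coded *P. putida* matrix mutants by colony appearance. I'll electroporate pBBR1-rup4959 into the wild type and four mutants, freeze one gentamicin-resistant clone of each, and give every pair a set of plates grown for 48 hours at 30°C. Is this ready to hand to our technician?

Everything the class sees will descend from single clones chosen for resistance alone. Resistance can persist when the rest of a construct is damaged, and every subculture then inherits the fault. One inactive cyclase could have the whole room agreeing that a strain capable of wrinkling has a matrix defect.

Change the delivery step first. These rup4959 plasmids reportedly rearrange on electroporation, while conjugation left them intact. How often and why are unknown.

Ask your technician to mate each recipient with an *E. coli* donor and a pRK600 helper on a filter overnight at 30°C, then select on nitrofurantoin (100 µg/mL) plus gentamicin (50 µg/mL). Have at least 50 exconjugants scored per strain before anything is frozen. A strain should enter your answer key as smooth only after its plasmid digest matches the original and it stays smooth through curing, remating and scoring another 50.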